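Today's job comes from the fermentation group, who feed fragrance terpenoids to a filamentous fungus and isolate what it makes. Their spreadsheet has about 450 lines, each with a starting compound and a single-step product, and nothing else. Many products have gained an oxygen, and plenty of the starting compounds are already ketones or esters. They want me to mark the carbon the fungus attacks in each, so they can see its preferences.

My habit is to run RXNMapper and flag changed atoms, but here the added oxygen has no recorded source. It may map the ketone oxygen onto the new hydroxyl, falsely flagging the ketone. I will align by maximum common substructure instead and, for these additions, mark the carbon gaining a neighbour. Alignment alone should give nearly twenty percentage points more exact labels, as should LocalMapper. That expectation is untested for our fungus, so I will mark a random subset myself and count exact, partial and neighbour-only matches separately. Counting any overlap would hide false flags.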